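Sensor designers tend to regard a scaffold as mere mechanical support. Yet a split fluorescent protein, emptied of one peptide and refolded in low salt, cannot take up a replacement when embedded in positively charged fibres. Its exposed pocket probably adheres to them. Any abundant surface is a potential binding partner.

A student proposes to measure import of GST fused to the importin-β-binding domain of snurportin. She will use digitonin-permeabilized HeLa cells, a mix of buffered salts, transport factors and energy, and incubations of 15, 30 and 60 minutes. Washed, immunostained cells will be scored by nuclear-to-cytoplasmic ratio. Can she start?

Her plan also exposes protein to a supposedly passive network, whose many weak contacts can resist washing. The cargo corresponds to the sensor, and the cytoplasmic remnants to the fibres. Here, however, adhesion adds signal, raising the cytoplasmic value and understating import throughout the series.

She should first add 0.01% Triton X-100 to curb sticking to the remnants, since high salt, which rescues the sensor, would interfere with transport. This dose can outperform 1% BSA slightly while sparing cargo accumulation and the nuclear barrier to antibodies. As the evidence is slim, she should compare both additives and verify integrity at sixty minutes: without further permeabilization, anti-PARP should stain nuclei exposed to 0.25% Triton, but not those in 0.01%.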